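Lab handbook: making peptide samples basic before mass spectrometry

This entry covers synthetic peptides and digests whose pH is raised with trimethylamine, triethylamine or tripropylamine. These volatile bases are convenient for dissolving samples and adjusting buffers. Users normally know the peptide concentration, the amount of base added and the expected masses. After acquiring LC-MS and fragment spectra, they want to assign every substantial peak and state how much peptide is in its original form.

Trialkylamines can carry traces of their corresponding aldehydes, which form Schiff bases with peptide N-termini. Assuming an inert base therefore leads to missed species and wrong assignments. New bottles, distillation, dry solvent and mild pH do not guarantee protection, and aqueous stocks may worsen on standing.

1. **Estimate exposure.** Multiply the base concentration by its aldehyde fraction. An indirect figure for tripropylamine is 0.05–0.07%, so a 200 mM solution might supply 100–140 µM. Comparing this with the peptide concentration indicates risk, though not yield.

2. **Pretreat the base.** This matters most. Add n-propylamine at 7–9 mol% of the trialkylamine, leave it for 20 minutes at room temperature, and only then introduce peptide. The wait lets the primary amine consume the aldehyde. For amine-reactive labeling, consider a different base, because the scavenger competes for label.

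3. **Search for both forms.** Allow a variable N-terminal addition of 12.000 Da for trimethylamine (formaldehyde), 26.016 Da for triethylamine (acetaldehyde) or 40.031 Da for tripropylamine (propionaldehyde). Divide by the charge to obtain the m/z offset.

4. **Verify each assignment.** Accurate mass establishes composition, while shifted b ions and unchanged y ions locate the addition at the N-terminus. Lysine could also react, so check the site.

5. **Run controls.** Prepare peptide with no trialkylamine, untreated base and pretreated base. An adduct from the reagent should appear only with untreated base. Peptide plus authentic aldehyde confirms that your method detects it.

6. **Test suspect bottles by headspace GC-MS.** Proton NMR may overlook such traces, and Schiff's color test is pH-sensitive and merely qualitative here.

7. **Measure abundance in your own workflow.** The evidence is limited to a few peptides, mainly at molar base concentrations, and yields at millimolar levels may be small. Workup can reverse the reaction, but adducts can survive acidic LC-MS.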